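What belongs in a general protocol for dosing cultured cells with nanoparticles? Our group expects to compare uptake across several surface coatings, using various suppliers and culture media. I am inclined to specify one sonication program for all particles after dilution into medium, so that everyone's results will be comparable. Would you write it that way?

Best answer: Uptake data reflect aggregation as well as coating, and identical handling can produce unequal aggregation. In RPMI 1640 with 5% fetal bovine serum, a cup-horn aggregates Magsphere's roughly 50 nm aminated polystyrene, while its plain and carboxylated equivalents remain mostly single. Only vortex those aminated beads, right before dosing, and expect some aggregation over 24 hours at 37°C regardless.

For other combinations, vortex half a fresh suspension and sonicate the rest. Immediately run dynamic light scattering on both and on similarly treated particle-free medium. Choose the gentlest treatment giving one main peak near the particle size and a polydispersity index (distribution breadth) of roughly 0.2 or less. Confirm by electron microscopy, and remeasure after the exposure period.

Comment: Why would ultrasound make them stick? If it's the amines, couldn't I just exempt everything aminated?

Reply: The mechanism is an open question, including whether the amines or serum are involved. The comparison works whatever the cause, while a blanket exemption could leave existing clumps unbroken. Write the comparison into your protocol.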